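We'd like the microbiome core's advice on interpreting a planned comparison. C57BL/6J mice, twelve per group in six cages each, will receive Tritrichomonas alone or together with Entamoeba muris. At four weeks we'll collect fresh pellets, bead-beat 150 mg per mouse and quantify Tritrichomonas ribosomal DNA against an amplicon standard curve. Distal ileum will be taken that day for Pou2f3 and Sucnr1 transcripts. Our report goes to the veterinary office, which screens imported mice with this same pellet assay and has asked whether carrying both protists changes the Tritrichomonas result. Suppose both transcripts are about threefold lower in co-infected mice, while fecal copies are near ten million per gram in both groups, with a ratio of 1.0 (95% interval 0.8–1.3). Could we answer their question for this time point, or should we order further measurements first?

The veterinary office wants to know whether its pellet assay reads differently when both protists are present, and we have run that very assay. We should ask whether anything undermines the comparison.

The lower Pou2f3 and Sucnr1 transcripts suggest fewer or altered tuft cells, perhaps because less succinate reaches them. That could happen with unchanged protist numbers, and it would be interesting biology, but it does not contradict the fecal result. Likewise, pellets may not reflect the burden higher in the gut, but the office screens pellets.

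Could the sample itself mislead us? Feces bring water and PCR inhibitors along with the target, and co-infection might change either. Bead-beating also releases Entamoeba DNA, although cross-amplification of so distant an organism is unlikely. Any such effects would be part of the office's result too, so they are already included in our ratio. An amplicon standard ignores extraction losses and counts gene copies instead of organisms, but it does so equally for both groups. At ten million copies per gram, we should also be well clear of a typical detection limit, so a modest shift would not turn positives into negatives.

The interval is informative, running from about 20% lower to 30% higher, which is small for a screening qPCR. Cage mates share microbes, however, so we should make sure it was calculated with the six cages per group as the independent units.

On that basis we can answer confidently now, without further measurements. We should report that, in C57BL/6J mice at four weeks and at this level of colonization, carrying Entamoeba muris did not materially change the Tritrichomonas pellet result, with a ratio of 1.0 and a 95% interval of 0.8 to 1.3.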